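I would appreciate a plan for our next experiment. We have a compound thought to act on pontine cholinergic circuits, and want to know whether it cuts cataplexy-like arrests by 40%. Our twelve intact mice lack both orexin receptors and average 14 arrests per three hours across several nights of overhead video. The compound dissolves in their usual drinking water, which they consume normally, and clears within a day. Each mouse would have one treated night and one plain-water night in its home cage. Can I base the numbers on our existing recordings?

Counts like yours come from spontaneous episodes whose frequency depends on both the animal and what has been done to it before recording. When a mouse has a pontine cannula and receives an infusion shortly beforehand, even vehicle can cut arrests by about 95%, making earlier recordings a poor guide. Your compound arrives in the water bottle, with no surgery or infusion handling. Your control nights are effectively the nights you have already filmed, so use that rate as it stands.

1. Set the expected control count, m, to 14. A 40% reduction gives a rate ratio, R, of 0.6.

2. Calculate the crossover size as n = 7.85 × [1/m + 1/(Rm)] / (ln R)². This gives about six mice for 80% power at a two-sided 5% level.

3. Estimate night-to-night variability from your recordings and run a negative binomial simulation, because the formula assumes only Poisson noise. If twelve mice fall short, add nights under each condition.

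4. Randomize treatment order, with six mice starting on each condition, and leave four or five days between sessions. Change bottles identically, measure intake, and film at the same clock time.

5. Have the videos scored blind. Compare counts within animals using a count model that accounts for mouse and period, and report the rate ratio with its confidence interval.

6. Examine episode length separately. Durations are roughly exponential, so a mean from N arrests has a relative standard error near 1/√N, or about 10% for a hundred episodes.

7. Score wheel running and inactivity to see whether any reduction accompanies sedation or another broad change in behavior.

You should have plenty of control arrests against which to see a decrease, so go ahead once the simulation confirms your numbers.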